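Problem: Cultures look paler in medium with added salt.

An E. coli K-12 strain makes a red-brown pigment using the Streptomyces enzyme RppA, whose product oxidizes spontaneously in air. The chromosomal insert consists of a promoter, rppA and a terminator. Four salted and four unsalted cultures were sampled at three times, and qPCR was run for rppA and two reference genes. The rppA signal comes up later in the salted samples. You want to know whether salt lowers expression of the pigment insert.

Diagnosis: First consider whether the measured gene is being asked to speak for any others. When a product comes from a cluster of synthesis, tailoring and transport genes, stress can lower some transcripts while others rise or stay level, even within one operon. Such a cluster needs an assay for each gene.

This insert contains one gene, and you have measured it. The ordinary relative expression analysis answers your question.

Action:

1. Check that melt curves show a single product and that the no-template and no-reverse-transcriptase controls are clean.

2. Confirm with a dilution series that all three assays amplify at close to 100% efficiency. If they do not, use an efficiency-corrected calculation.

3. Make sure that both reference genes hold steady across media and times at equal RNA input.

4. Average the technical replicates. For each sample, calculate ΔCq as the rppA Cq minus the mean reference Cq.

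5. At each time, subtract the mean salted ΔCq from the mean unsalted ΔCq. This gives the log2 fold change, for which −1 means half as much transcript.

6. Fit ΔCq against salt, time and their interaction, with a random effect for culture because each flask was sampled repeatedly. Plot the fold changes with 95% confidence intervals.

7. To relate the result to the color, compare it with pigment per cell and with growth. A salted culture can look pale simply because it holds fewer cells.

Interpretation: An interval wholly below zero supports lower expression at that time. An interval spanning zero supports no meaningful effect only if it also excludes changes large enough to matter to you. Report the rppA result as the expression of the insert. No additional target assays are needed.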